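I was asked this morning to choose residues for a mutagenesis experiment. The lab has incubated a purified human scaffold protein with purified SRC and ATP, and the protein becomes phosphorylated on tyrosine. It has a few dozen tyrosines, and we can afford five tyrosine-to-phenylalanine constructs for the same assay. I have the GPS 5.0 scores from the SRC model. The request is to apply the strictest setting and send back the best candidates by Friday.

There is only one kinase in the tube. That matters because a strict setting on a GPS 5.0 tyrosine model would otherwise make me pause. When many of those models are compared across a proteome, going from a 15% to a 4% false-positive rate makes their substrate sets resemble each other more, possibly because they all favour heavily studied sites. If I had to work out which kinase produced a signal, I would measure that resemblance before settling on a threshold.

Here the enzyme is known, and I have no second set to distinguish from the first. A residue that also scores well for other kinases is still a perfectly good SRC candidate. What I need is a short list with few false leads, which is what the strict setting is for.

I will filter at 4%, sort by SRC score and send the top five. If fewer pass, I will add the next best and mark them as weaker. Assaying the mutants beside the wild-type protein will test the choices.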